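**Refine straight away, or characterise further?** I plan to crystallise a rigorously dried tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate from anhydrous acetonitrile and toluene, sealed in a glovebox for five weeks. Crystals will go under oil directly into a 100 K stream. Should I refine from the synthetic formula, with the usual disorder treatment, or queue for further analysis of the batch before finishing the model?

**Best answer:** Many would worry about losing lattice solvent, but oil and immediate cooling guard against that.

The five weeks matter if anything in the vial can react, since the starting form then gives way to its products. The enzyme ACE2, for example, loses its purification tag while sitting in culture, probably by trimming itself. Your kind of salt can also lose a group: over weeks in aqueous ethanol, CF₃ can become COOH. Crystals grown that way call for mass spectrometry of the liquor and a search for planar carboxyl density before any fluorines are split.

Hydrolysis consumes water, however, and your dried salt, anhydrous solvents and sealed vial supply none.

Take your first option. Build the CF₃ from the formula and refine it normally. If it is rotationally disordered, use two orientations, restrain the C–F distances to about 1.33 Å, and let the occupancies refine with their sum fixed at one.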